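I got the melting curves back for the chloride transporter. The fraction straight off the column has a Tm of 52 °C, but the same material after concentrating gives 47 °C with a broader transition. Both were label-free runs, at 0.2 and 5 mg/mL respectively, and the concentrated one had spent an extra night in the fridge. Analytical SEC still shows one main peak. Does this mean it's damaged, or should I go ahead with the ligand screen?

It isn't necessarily damaged, and I would go ahead after one quick check. The runs aren't comparable, because concentrating usually raises the detergent level, and 25 times more protein favours aggregation during heating. Either can lower the apparent Tm.

Dilute the concentrate to 0.2 mg/mL in column buffer, leave it for an hour, and rerun it beside any unconcentrated fraction kept in the fridge. If it returns to about 52 °C, start screening. If both are low, blame storage. If only the concentrate stays low, suspect lasting damage such as lipid loss, which SEC can miss, and use fresh material.

Since 0.2 mg/mL gives a good curve, screen unconcentrated protein, with matched DMSO controls and a known ligand if you have one.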